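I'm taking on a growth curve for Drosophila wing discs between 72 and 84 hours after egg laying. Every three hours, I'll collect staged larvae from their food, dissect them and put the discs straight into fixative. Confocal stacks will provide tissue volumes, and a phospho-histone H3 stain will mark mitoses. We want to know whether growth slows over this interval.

Young wing discs followed over twelve hours make me think of the culture medium. If they had to grow in a dish, I'd start with adenosine deaminase, as bench experience suggests, and compare siblings with and without it before trusting a plateau. Here, though, all the growth happens inside the larva, and the discs are fixed immediately. There is no culture period to improve, so an ordinary fixed time course is right.

I'll use short egg collections, keep food, crowding and temperature constant, and take several larvae at each age. Fixation, staining and mounting will be identical, with spacers to avoid squashing the tissue. I'll segment volumes in three dimensions, since disc proper cells are becoming taller and narrower at this stage and area could understate their growth.

For each interval I'll calculate ln(V₂/V₁)/(t₂ − t₁) from the mean volumes, with uncertainty estimated from the variation among larvae. I'll plot the mitotic fraction alongside it. If the rates decline, I'll report that growth slows in the animal.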